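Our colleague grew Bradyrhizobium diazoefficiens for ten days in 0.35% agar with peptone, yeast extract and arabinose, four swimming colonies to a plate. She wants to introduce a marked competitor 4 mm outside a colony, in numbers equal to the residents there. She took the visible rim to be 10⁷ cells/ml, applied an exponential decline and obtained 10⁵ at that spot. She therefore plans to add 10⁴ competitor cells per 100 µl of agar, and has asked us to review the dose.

Count the residents on a matching plate before fixing the dose, and provisionally budget 10⁶ competitor cells per 100 µl. Clear agar 4 mm out can carry about 10⁷ CFU/ml, and gaps between colonies about 10⁸. Her intended 1:1 mixture could therefore start near 1:100. The extrapolation is unreliable because thin, hazy agar can conceal many cells, and some swimmers appear to run ahead of the visible front. These rough figures rest on one strain, so she should disperse 100 µl of agar in 900 µl of diluent, plate serial dilutions and match the measured count.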